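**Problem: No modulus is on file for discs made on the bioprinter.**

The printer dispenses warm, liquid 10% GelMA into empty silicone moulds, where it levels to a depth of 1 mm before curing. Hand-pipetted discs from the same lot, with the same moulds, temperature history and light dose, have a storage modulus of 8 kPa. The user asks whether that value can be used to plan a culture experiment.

Use 8 kPa. Cast values can overstate stiffness more than tenfold when GelMA is printed into a gelatin microparticle bath, probably because trapped particles melt out and leave pores. Here the ink enters an empty mould and cures as a continuous pool, so there are no particles to trap. These discs are castings, even though a printer filled the moulds. Because the ink, thickness and curing also match, the existing measurement applies without a softening factor. Quote it with its test conditions and carry on with routine batch checks.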